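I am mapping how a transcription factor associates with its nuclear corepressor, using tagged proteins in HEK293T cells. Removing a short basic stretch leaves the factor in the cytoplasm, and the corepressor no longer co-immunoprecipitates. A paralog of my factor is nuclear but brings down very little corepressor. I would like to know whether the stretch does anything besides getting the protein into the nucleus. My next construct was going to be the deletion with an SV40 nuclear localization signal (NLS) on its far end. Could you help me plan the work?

Build point mutants within the native stretch first. Your proposed construct could restore the co-IP even if the stretch is a binding determinant, because you would be supplying a similar basic motif that might take its place in the complex. Putting it on the far end does not exclude this. Turning the whole stretch into alanines is no better, since that blocks import and calls for the same rescue.

1. Align the stretch to the four-residue core of a classical monopartite NLS. Importin depends on the basic residues at positions one, two and four, and cares least about position three. If your signal is bipartite or nonclassical, you must first find which of its positions import can spare.
2. Change position three alone, with no extra NLS. Make one alanine mutant and one milder substitution. The residue at that position in your paralog's NLS is a good choice if it differs.
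3. Image both mutants to confirm that they are nuclear.
4. Run their co-IPs beside wild type and the deletion, checking for comparable expression and bait recovery.
5. Convert the paralog's own NLS into your motif, confirm that its localization is unchanged, and look for increased association. Try each candidate site, because an adjacent folded domain may block access.

If a mutant stays nuclear but loses the corepressor, the motif contributes beyond import, whatever the SV40 fusion does. A gain in the paralog adds support, while no gain says little. If both mutants still associate, conclude only that position three tolerates those changes, as the basic residues might do both jobs. With rescue alone, report the binding role as unresolved.

The support for this approach is narrow. Substitution by the added NLS is an untested explanation, and nobody knows how often rescue misleads. Flanking regions may also contribute, and direct contact and relevance in the organism need separate experiments.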